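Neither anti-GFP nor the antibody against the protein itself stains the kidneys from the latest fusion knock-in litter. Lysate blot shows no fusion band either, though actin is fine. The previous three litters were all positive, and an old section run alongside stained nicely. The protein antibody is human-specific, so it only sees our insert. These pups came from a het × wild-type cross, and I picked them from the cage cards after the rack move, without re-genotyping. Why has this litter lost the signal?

Most likely these pups don't carry the knock-in. Only half from that cross should, and cards or cages could easily have been mixed up in the move. Two negative antibodies and a blank blot, with working controls, point to the animals.

Genotype the actual pups from leftover kidney or paraffin curls, using an insert-specific junction PCR plus the wild-type reaction, with known het, wild-type and water controls. Re-genotype both parents and check their ear marks too, since a swapped breeder would make every future litter negative. If so, set up a confirmed het and check the neighbouring cages.

If the pups do prove to be carriers, confirm their age matches the earlier litters, then run RT-qPCR and sequence the insert to look for silencing or rearrangement.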